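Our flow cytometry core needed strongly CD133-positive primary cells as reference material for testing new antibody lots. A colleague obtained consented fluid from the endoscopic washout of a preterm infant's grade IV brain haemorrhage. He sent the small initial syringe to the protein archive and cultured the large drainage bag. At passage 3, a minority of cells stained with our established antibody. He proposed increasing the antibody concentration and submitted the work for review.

The stain may well be accurate. Cultures grown from irrigation drainage are often only around a quarter CD133-positive, and extra antibody cannot supply missing positive cells. The better source went to the archive: bloody cerebrospinal fluid taken before flushing tends to give more than twice that share. Next time, reserve that syringe, expand its cells with no drainage added, and offer the archive the supernatant. Because the evidence is sparse and donors vary, stain separate cultures of both fluids at passage 3 before adopting a reference stock.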